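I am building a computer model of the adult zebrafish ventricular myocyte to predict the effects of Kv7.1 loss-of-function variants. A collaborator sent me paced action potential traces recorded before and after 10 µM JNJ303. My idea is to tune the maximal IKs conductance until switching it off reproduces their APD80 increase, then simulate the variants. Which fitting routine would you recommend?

Settle the calibration target before choosing a routine. Switching IKs off represents complete block, whereas even half block of zebrafish Kv7.1/KCNE1 takes more than 100 µM JNJ303. The prolongation at 10 µM probably comes from elsewhere. Fitting to it could inflate your conductance and exaggerate every variant's effect.

From the existing traces, extract the durations at 25% and 80% repolarization and compute APD80 − APD25 per heart. Reduced IKs should extend this late segment beyond any drift in controls. JNJ303 typically adds its time before APD25 instead.

Ask your collaborator also to apply 10 µM E4031 for 30 minutes, obtain a steady baseline, and add the drug with that IKr block continuing. An IKs response should become proportionally larger, which JNJ303's does not detectably do.

If your data follow that pattern, drop them from the fit. Request recordings with chromanol 293B, which does inhibit the fish channel, and apply the same checks. Then fit by least squares, using the fractional block measured by voltage clamp. Run the fit for Kv7.1 with and without KCNE1, since native channels may largely lack that subunit.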